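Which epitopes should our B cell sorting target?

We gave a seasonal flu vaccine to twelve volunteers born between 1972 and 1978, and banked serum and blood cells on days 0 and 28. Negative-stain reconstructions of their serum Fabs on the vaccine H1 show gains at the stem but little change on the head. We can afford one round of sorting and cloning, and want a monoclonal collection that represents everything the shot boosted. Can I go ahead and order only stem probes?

Best answer: The usual route is to choose probes from the vaccine H1 map, but that map can omit boosted sites in adults with earlier exposures. Memory B cells can respond to a weakly bound vaccine through avidity, whereas a Fab must survive purification holding on with one arm. Without rebinding, the surviving fraction is exp(−k_off × t), where k_off is the dissociation rate and t is the time since separation from free Fab. At 0.01 per second, essentially nothing remains after half an hour, however much Fab you added. Recalled head antibodies could be missing, so complete the map before ordering.

1. Express trimeric ectodomains of H1 strains your volunteers probably met, such as A/Chile/1/1983 and A/New Caledonia/20/1999, alongside the vaccine H1.

2. Pair both days with each protein in separate tubes, since strains look alike in stain. You need day 0 on the older proteins to tell boosting from existing immunity.

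3. Incubate about 500 µg of Fab/Fc digest with 10 µg of antigen for 16–20 hours at room temperature. Run size exclusion and stain promptly at about 20 µg/mL, with matched delays.

4. Collect 100,000–400,000 particles per complex, judge occupancy from side views, and resolve adjacent sites by 3D classification. If time is tight, try several donors first and keep the antigens that add sites.

5. Compare days within each antigen, then pool all sites that appeared or grew. That is your target list, though the counts are not titers.

6. Check sites found only on older H1 by competition with paired sera, and include that H1 among your probes. Measure a matching clone's Fab kinetics on both proteins, since weaker but real vaccine binding supports recall. To image that binding, incubate a threefold molar excess of Fab with antigen for an hour and omit the column.

Direct evidence for such misses is thin, and their frequency within H1 is unknown. Stem probes may prove sufficient, but your present maps cannot establish that.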